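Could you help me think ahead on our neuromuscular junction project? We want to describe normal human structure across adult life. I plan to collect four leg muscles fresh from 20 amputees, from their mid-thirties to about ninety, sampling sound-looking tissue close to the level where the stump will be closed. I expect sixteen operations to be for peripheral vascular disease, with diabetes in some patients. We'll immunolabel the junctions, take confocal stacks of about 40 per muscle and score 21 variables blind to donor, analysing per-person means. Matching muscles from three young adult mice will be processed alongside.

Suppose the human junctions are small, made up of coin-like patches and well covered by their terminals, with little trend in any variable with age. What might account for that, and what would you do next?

The mice help with the first possibility, a processing artefact. If they show the usual large, pretzel-shaped junctions after identical handling, fixation and labelling are unlikely to explain the human pattern.

With sixteen vascular amputations, I would also ask whether ischaemia or diabetic neuropathy had produced it. For that to be true, disease would have to remodel junctions consistently across four muscles and many donors while leaving their innervation intact. Nerve damage tends instead to be patchy, leaving retracted terminals, vacant endplates and sprouting. Your terminals cover their endplates well, and you are sampling at a level the surgeon chose as perfused enough to heal. Vascular disease will probably also be concentrated in your older donors, so damage should tend to create an apparent decline with age, which you don't see. Subtle effects on individual measurements remain possible, but disease is a poor explanation for the overall architecture.

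The patches needn't mean degeneration either. Fragmentation is associated with ageing in mice, but if it is already present in people in their thirties and stays similar through to ninety, it is more simply read as the normal adult form. Small terminals can work well because deep postsynaptic folds, rich in sodium channels, amplify the effect of the transmitter released.

Next, I would plot per-person values against age with confidence intervals, marking the four non-vascular donors and those with diabetes. Twenty people can reveal a large age effect but could miss a modest one. I would then relate junction size to fibre diameter and use super-resolution or electron microscopy to examine active zones and folds.

The most likely explanation is a real species difference: normal human leg junctions are small, patchy and well innervated, and their structure is broadly stable across the adult ages you sampled.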